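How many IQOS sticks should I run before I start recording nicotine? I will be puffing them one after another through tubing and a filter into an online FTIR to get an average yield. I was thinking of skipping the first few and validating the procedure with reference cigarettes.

Skipping them would leave you averaging the most delayed readings. IQOS nicotine initially peaks with the other gases, then increasingly late, whereas reference cigarettes show no such shift. Nicotine may deposit and re-evaporate, or a loaded filter may slow the flow.

The first three or four sticks will serve, without any promise of greater accuracy. Track lag and yield, tail included, over ten sticks from a clean path and new filter, then reset both and retest. If nothing drifts, keep everything. Otherwise, try resetting every three or four sticks, and verify against direct pad collection.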